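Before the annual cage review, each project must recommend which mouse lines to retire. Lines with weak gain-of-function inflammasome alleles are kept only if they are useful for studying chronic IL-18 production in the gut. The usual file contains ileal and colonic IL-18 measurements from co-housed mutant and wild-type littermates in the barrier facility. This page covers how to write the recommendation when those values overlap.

Most people would retire the line. However, normal flora induce enough IL-18 to conceal a weak allele.

1. Record the result as inconclusive, because co-housing only equalizes that background.
2. Check serum IL-18, since an elevation helps justify rederivation.
3. Compare both genotypes germ-free and barrier-housed. Removing microbes should nearly eliminate wild-type gut IL-18, whereas the mutant's may remain. Barrier groups capture microbe-dependent effects.
4. Decide after comparing the genotype gaps in cleaved IL-18. Support comes from one line, so first verify that your germ-free controls dropped.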